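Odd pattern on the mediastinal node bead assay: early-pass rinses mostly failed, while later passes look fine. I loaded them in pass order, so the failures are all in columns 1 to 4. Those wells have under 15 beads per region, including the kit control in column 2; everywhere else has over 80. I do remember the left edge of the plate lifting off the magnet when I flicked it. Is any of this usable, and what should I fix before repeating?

You almost certainly flicked the beads out when the left edge lifted. The kit control failed there too, which points to plate position and gives you no reason to blame the early passes.

Exclude columns 1 to 4, since fewer than 15 beads gives unreliable medians (the usual minimum is 35 to 50). The other wells are usable provided your standards, blanks and a control survived and pass their checks. If the standards were on the left, you have fluorescence values for comparisons within the plate, but no dependable concentrations. Either way, this run cannot compare early with late passes.

For the repeat, clamp the plate to the magnet, check that it sits flat, and allow 60 to 120 seconds, as the kit specifies. Invert plate and magnet together in one smooth movement and blot gently. If the holder is loose, use a magnetic washer or a multichannel pipette with the tips kept away from the beads. Spin thawed rinses at about 10,000 g for 5 to 10 minutes, and resuspend the beads well before reading. Should low counts recur, check for clumping and clean the reader's probe.

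Rerun the failed samples with fresh standards, controls and a few successful samples to bridge the plates. If pass order matters to your question, rerun each patient's passes together in shuffled positions, so that another local mishap can't masquerade as a pass effect.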